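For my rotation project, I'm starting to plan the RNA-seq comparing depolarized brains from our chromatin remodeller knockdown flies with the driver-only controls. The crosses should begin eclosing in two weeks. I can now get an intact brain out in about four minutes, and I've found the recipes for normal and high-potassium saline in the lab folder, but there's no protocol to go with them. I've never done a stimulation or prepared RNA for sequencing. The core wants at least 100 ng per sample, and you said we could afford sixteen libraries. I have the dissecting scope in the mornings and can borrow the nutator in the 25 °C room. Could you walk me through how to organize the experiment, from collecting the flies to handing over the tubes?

I'd use two genotypes, each mock-treated or depolarized, with four replicates of about ten brains. That makes sixteen libraries and lets you separate altered induction from baseline differences. Run one complete set of four per morning, so that day affects every group equally.

Collect flies daily, keep one sex, select against balancers and age them to five to seven days at 25 °C on a 12-hour light cycle. Start at the same time each morning.

Plan on ninety minutes of stimulation. High potassium induces genes in fly brains more slowly than optogenetic firing, so the customary hour can leave you with a weak response made up mostly of stress genes.

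Use the next two weeks for a pilot on spare flies. Confirm that ten brains comfortably exceed 100 ng, increasing to fifteen if needed. The peak time is uncertain, so compare 60, 90 and 120 minutes by qPCR for Hr38, sr and a heat-shock gene, with time-matched mocks and freshly dissected brains. Pick the earliest time when Hr38 is well above mock and stress doesn't dominate. Make enough of both salines for the whole experiment, checking pH and that their osmolalities match. The high-potassium one should have 85 to 90 mM KCl, with NaCl reduced to compensate. Verify the knockdown when the first progeny emerge.

Each pool will take forty minutes to dissect, so stagger them and change the order daily. Dissect in cold normal saline, rest the pool for thirty minutes at 25 °C, then replace the liquid with 500 µL of prewarmed high-potassium or normal saline. Nutate for ninety minutes, or your pilot's best time. Pre-rinse tips with BSA solution, because brains stick to plastic, and count them after each exchange. Remove the saline, homogenize immediately in 300 µL of TRIzol in the fume hood and freeze at −80 °C.

Extract all sixteen together, or in two balanced batches, using a micro column kit such as Direct-zol with DNase, and elute in 15 µL. RNeasy Micro with its own lysis buffer is a good phenol-free alternative. Measure by Qubit and check a Bioanalyzer or TapeStation trace. Tell the core it's fly RNA, whose 28S splits naturally and can be mistaken for degradation.

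Keep a few microlitres for qPCR, and deliver the rest on dry ice with a sample sheet. Request stranded poly(A) libraries, prepared in one batch, at 20 to 30 million reads each.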